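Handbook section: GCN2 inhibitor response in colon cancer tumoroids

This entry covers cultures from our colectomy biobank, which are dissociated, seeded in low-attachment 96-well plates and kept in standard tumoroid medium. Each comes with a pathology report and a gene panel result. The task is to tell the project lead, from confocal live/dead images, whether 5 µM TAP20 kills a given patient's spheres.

1. Let spheres compact for about three days, then wash them. Standard medium often contains Y-27632, which can abolish TAP20-induced core death, so dosing straight into it risks false resistance.
2. Run TAP20 and vehicle both with and without Y-27632, and repeat any earlier negative this way. Evidence is sparse and labs' results conflict, so each culture needs checking.
3. Keep nutrients normal, because compaction itself deprives the core. Confirm that withdrawal alone preserves viability, size and compactness, so the arms are comparable.
4. Image at 72 hours, scoring core and rim separately because death concentrates centrally. Use integrated density − (object area × mean background). A rise over matched vehicle only without Y-27632 signals masking.
5. Read TP53 status from the panel and include a responsive wild-type control, as killing apparently requires working p53.
6. Stain responders for cleaved caspase-3 to confirm apoptosis.
7. For non-responders, verify blockade of starvation-induced ATF4 to show that the drug works. Low glutamine is exploratory only, since labs report both protection and killing by GCN2 inhibition there.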